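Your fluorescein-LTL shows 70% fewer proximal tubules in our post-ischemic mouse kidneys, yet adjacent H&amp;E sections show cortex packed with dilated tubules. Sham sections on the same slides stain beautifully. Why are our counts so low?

Most likely the proximal tubules are still there but no longer bind much LTL. The lectin labels sugars concentrated on the brush border, which is shed after ischemia and stays sparse while cells dedifferentiate. Your good shams argue against a reagent problem.

I'd check these in order:

1. Brush border loss. Run PAS on an adjacent section. Flattened epithelium with a thin or absent pink border in those dilated tubules would support this. Then co-stain LTL with KIM-1, since KIM-1-positive, LTL-negative profiles are injured proximal tubules you've missed.
2. A threshold set on shams. Dim, thin or broken rings can fail intensity and shape filters. Hand-count a few fields with the display brightened, ignoring LTL-positive luminal debris.
3. Some real loss. This matters more after severe ischemia or several weeks, and dilated profiles can also be distal. Look for bare basement membranes, atrophy and fibrosis, and identify distal segments with uromodulin, NCC and AQP2.

For the recount, score tubules positive for LTL or KIM-1 in about ten blinded fields per kidney, keeping cortex and outer stripe separate. Express them as a fraction of all tubules, because dilation alone lowers counts per field. If KIM-1 has faded at late time points, add VCAM-1. Report your current result as loss of LTL-positive tubules, which is itself a useful injury measure.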